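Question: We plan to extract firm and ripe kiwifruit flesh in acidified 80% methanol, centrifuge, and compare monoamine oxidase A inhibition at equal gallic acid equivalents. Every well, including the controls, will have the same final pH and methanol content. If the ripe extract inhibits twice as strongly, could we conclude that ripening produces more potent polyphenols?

Best answer: Most readers will ask about acid or solvent harming the enzyme, but you have matched both across wells.

I would look instead at dividing the effect of a whole mixture by the amount of one part. Anything else that acts goes into the numerator, making that part seem stronger than it is. Materials chemists get a comparable overestimate when they treat all the absorbance lost by Prussian Blue particles in buffer as degradation, when some is just a reversible pH shift.

Your unrecognised contribution could come from fruit protein. If ripe extracts carry more inhibitory protein per unit of phenolics, you could get your result with no change in polyphenol potency at all.

That is a suspicion for kiwifruit. In apple, though, this procedure leaves substantial thaumatin-like protein, with a band near 33 kDa, and the protein fraction inhibits monoamine oxidase A. So run both your extracts on reducing 15% SDS-PAGE, at 20–35 mg of flesh per lane, and stain with Coomassie. If protein shows, remove it by non-denaturing gel filtration, collecting past one column volume for the polyphenols. Don't just subtract an estimated protein share, because the effects may not add. Assay the protein fraction separately, remeasure phenolics in the band-free pools, and compare firm with ripe using those.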